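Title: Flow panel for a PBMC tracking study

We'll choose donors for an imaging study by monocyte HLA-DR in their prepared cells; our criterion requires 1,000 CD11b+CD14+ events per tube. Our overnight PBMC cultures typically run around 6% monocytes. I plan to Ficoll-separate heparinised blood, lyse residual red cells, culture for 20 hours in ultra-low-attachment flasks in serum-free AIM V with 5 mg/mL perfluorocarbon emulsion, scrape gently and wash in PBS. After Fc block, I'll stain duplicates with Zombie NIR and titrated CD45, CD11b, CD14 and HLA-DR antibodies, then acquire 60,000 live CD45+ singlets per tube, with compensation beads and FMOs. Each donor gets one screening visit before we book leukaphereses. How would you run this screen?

At 6% monocytes, 60,000 live CD45+ singlets would yield roughly 3,600 target events, and the criterion would fail only below about 1.7%. That looks comfortable, but the 6% describes typical overnight cultures, and it is not stated that those contained perfluorocarbon.

The cytometer counts a monocyte only if it is recovered, falls within the gates and still displays enough CD14 and CD11b. Monocytes are the main phagocytes in PBMCs and should take up the most emulsion. Internalised droplets can raise side scatter, moving cells outside the usual gates, while heavy uptake during serum-free culture could reduce surface CD14 or survival. Lymphocytes would be less affected and would still fill the 60,000-event quota. A tube could therefore look normal yet contain too few qualifying cells, with HLA-DR measured on an unrepresentative remainder. Duplicates, beads and FMOs would not separate this from a donor who simply has few monocytes.

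Other concerns carry less weight. Perfluorocarbon makes cells denser, but Ficoll separation precedes loading. Ultra-low-attachment flasks and scraping limit adhesion losses. Fc block addresses receptor-mediated antibody binding, and FMOs reveal autofluorescence that could mimic HLA-DR. Culture may alter HLA-DR itself, but expression in the prepared cells is the intended measurement.

The remaining risk is that labelling erodes the expected event count. Its size is uncertain, and the margin may prove sufficient, but a single visit leaves no chance to recover. Two precautions are therefore reasonable. Before screening, run a few volunteer samples with and without emulsion, comparing monocyte recovery, scatter and CD14 to set the gates and cell input. Then acquire until each tube comfortably exceeds 1,000 CD11b+CD14+ events, treating 60,000 singlets as a minimum.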